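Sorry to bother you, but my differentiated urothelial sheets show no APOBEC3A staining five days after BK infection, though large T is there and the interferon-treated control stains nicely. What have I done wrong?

Probably nothing. Large T shows that the virus got in, and your interferon control shows that the cells can make APOBEC3A and you can detect it. Most likely, day 5 is simply too early. BK moves slowly in differentiated urothelium, and large T is an early protein. APOBEC3A follows the interferon response that comes as infected cells die and are shed, at around three weeks.

The next possibility is that too few cells are infected, giving a small local response that's easy to miss. After that, induction may be real but too weak for your antibody.

The quickest check is to stain a spare sheet for VP1 and an interferon-response marker such as MX1. Little MX1, even with plenty of VP1, would fit with harvesting early, while MX1 around infected cells would point towards weak induction. Count the large T-positive cells too, and if they stay rare at later harvests, retitre the stock and try five times more virus.

Next time, keep the staining unchanged and fix on days 14 and 21 with matched mocks, choosing day 21 if you can only manage one. Donors vary, so wait longer if there's no shedding yet and the mocks are healthy. Wash gently to retain loose infected cells, and look closely at the virus-negative cells, where most of the signal should be. Save a parallel sheet for APOBEC3A and APOBEC3B qPCR, which gives you a more sensitive fallback and shows whether BK is mainly inducing 3B instead.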